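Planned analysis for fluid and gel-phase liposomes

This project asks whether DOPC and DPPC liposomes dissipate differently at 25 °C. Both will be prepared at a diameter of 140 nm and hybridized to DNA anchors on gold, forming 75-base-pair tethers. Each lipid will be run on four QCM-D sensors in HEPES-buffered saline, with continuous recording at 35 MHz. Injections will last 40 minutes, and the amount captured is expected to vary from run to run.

Compare the lipids by the coefficient a obtained from fitting ΔD = a|Δf|^0.85 to each run. Use binned binding-phase points well above drift, with both signals referenced to the moment before liposomes arrive. Free log-log fits must first support a shared exponent near 0.85; if the lipids have different exponents, the outcome becomes ΔD at a fixed |Δf|.

Acoustic-ratio intercepts will not be used. With tethering, frequency shift rises in proportion to coverage while dissipation rises more slowly, leaving ΔD/|Δf| without an accessible low-coverage plateau. Whichever lipid bound more would look artificially stiff.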